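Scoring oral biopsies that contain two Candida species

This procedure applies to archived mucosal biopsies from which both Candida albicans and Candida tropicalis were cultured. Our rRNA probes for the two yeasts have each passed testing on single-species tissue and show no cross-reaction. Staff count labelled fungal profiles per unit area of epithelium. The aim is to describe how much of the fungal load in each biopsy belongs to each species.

1. Stain three neighbouring sections from every biopsy, using a broad Candida probe on the middle one. Species probes can miss organisms unpredictably despite good controls, and percentages of their sum cannot reveal this.

2. Score equivalent fields for albicans (A), tropicalis (B) and all Candida (G), so that the densities are comparable. Repeat the broad stain to establish counting variation.

3. Compare A + B with G before calculating shares. Agreement permits A/(A + B). A clear surplus suggests cross-hybridization or weak broad staining.

4. Record any deficit, 1 − (A + B)/G, as unassigned. Sharing it out proportionally would favour the more readily labelled yeast.

5. In those biopsies, state that albicans makes up between A/G and 1 − B/G of the profiles. Describe it as predominant only when A/G is clearly over half, because all the unassigned profiles might be tropicalis.

6. Compare the broad probe with a fungal wall stain in single-species tissue, and review cultures for other yeasts. This scheme has not been validated here, and unequal broad detection or a third species invalidates its limits.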